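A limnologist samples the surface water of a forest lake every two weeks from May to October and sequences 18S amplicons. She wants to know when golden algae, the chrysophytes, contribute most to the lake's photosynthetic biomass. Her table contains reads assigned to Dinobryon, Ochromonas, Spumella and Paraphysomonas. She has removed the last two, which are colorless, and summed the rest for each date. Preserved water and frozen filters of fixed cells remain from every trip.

The right measurement follows from how a read gets into her sum. Cells supply 18S genes whether or not they photosynthesize, and a classifier names each sequence by its resemblance to references. Chrysophytes have lost photosynthesis repeatedly, so a colorless cell can receive a pigmented relative's name.

Let P be the concentration of pigmented chrysophytes and H that of colorless ones whose names survive her filter. Let a and b be their amplifiable gene copies per cell, and T the concentration of all amplifiable 18S copies. Then, approximately:

Retained read share = (aP + bH) / T

Deleting Spumella and Paraphysomonas leaves H untouched. A peak could come from rising P, rising H or falling T. No constant multiplier recovers P, because these quantities change separately. She needs an observation that distinguishes P from H, namely whether each cell has a chloroplast. The curve must therefore be built from cells.

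1. Settle the preserved water, then count and measure chloroplast-bearing chrysophytes. Biovolume is concentration times mean cell volume, summed over taxa.
2. For small, ambiguous cells, hybridize the filters with a chrysophyte probe using CARD-FISH, which labels target cells with an amplified fluorescent signal. Check the probe's coverage and specificity, and confirm that known phototrophs still fluoresce after processing.
3. Counterstain with DAPI and score each labeled cell for its own chloroplast, disregarding ingested algae.
4. Calculate P = (labeled cells with chloroplasts / all DAPI-stained eukaryotes) × eukaryotes per milliliter. Do the same for labeled colorless cells.
5. Plot P or biovolume as the photosynthetic curve, with colorless cells and reads as separate series.
6. Compare peak dates and heights with pigment measurements, if available.

The derivation shows that the error is possible, but does not give its size in this lake. Read peaks that coincide with colorless cells, while pigmented cells stay scarce, would suggest that it matters.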